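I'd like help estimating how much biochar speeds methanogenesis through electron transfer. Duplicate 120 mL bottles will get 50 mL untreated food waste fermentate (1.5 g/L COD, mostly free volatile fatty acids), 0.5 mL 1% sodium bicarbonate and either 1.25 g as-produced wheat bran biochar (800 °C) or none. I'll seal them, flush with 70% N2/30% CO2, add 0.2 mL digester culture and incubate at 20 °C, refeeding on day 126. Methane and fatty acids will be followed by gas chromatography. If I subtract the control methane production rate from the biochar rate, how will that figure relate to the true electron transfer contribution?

The subtraction isolates electron transfer only if the bottles are otherwise comparable, so check their pH first. Your bicarbonate provides about 0.06 mmol of base against roughly 0.5–1 mmol of free fatty acids. The controls will therefore sit near pH 4, where methanogens are essentially inactive, and 0.2 mL of inoculum adds little buffering.

Unwashed bran biochar made at 800 °C carries alkaline ash. At a rough 0.5–1 mmol of base per gram, 1.25 g could neutralize much or all of that acid. Those bottles may reach a pH that permits methanogenesis while the controls stay sour, producing a large difference with no conduction involved.

Neutralize the feed, supply roughly 50 mM bicarbonate for that headspace, wash the biochar and confirm a pH near 7 in every bottle, including after refeeding. Include nonconductive particles to account for attachment surface.

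As designed, your figure will probably greatly overestimate the electron transfer contribution, and could consist almost entirely of relief from acid inhibition.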